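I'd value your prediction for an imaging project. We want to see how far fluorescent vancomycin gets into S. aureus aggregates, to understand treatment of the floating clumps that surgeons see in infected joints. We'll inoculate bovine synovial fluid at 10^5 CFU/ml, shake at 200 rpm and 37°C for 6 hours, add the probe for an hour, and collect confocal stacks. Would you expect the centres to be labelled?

Consider first whether your laboratory version will have grown into the thing you want to explain. An object that enlarges during preparation has whatever dimensions it has reached when you use it, and measurements that depend on distance may not carry over to a larger one.

Your probe will probably meet aggregates of just 5–30 µm. The surgeons' clumps are visible to the naked eye, a stage these cultures reach at around 9 hours. With a shorter path to travel, the probe may well label your centres, although I can't promise that. You could then dismiss poor penetration in large clumps without having examined any.

For your question, hold back the vancomycin until you can see clumps. Nine hours is only a guide: laboratories disagree, and some see clumping after 1–2 hours. Follow your isolate and fluid lot in the vessel you will actually use, inspecting and imaging from the first hour until clumps appear. Then add an equal volume of double-strength probe in synovial fluid directly to the culture, and record each aggregate's widest span alongside its labelling. Keep an earlier arm too, dosed at 5–30 µm with no visible clumps, because patients' joint fluid also contains that form. You will need both before saying how well the drug enters joint aggregates overall.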